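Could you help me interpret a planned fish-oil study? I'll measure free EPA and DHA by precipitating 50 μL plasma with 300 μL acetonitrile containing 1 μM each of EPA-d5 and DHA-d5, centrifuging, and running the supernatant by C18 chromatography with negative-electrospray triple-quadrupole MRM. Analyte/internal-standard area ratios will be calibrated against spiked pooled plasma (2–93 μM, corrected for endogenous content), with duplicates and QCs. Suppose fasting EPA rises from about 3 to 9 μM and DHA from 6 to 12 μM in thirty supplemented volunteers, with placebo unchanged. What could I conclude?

You could conclude that supplementation raised fasting plasma free EPA about threefold and free DHA about twofold, each by roughly 6 μM. Assuming randomized allocation, report the difference in change between the supplement and placebo groups, with its confidence interval.

The method supports that reading. The deuterated standards enter with the precipitant and track losses and ion suppression, the calibrators are in plasma, and all your values lie within the calibrated range. Changes of 100–200% are far larger than the roughly 10–15% imprecision expected of such an assay.

Could something in plasma register in the d5 channels and pull the results down? It would have to match the retention time and both masses, and be substantial against a standard equivalent to 6 μM in plasma. Natural EPA and DHA contribute negligibly five mass units up, and the more saturated fatty acids whose isotope peaks share those masses elute later on C18. Any steady background would also be present in the plasma calibrators and placebo samples. To create your result, an interferent would have to dominate the standard's signal and then fall sharply only in supplemented volunteers, which is not a realistic explanation.

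The finding applies to the nonesterified pool, which is what you measure without a hydrolysis step. Most plasma EPA and DHA is esterified, so describe the result as a clear rise in circulating free EPA and DHA, with EPA showing the larger proportional response.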